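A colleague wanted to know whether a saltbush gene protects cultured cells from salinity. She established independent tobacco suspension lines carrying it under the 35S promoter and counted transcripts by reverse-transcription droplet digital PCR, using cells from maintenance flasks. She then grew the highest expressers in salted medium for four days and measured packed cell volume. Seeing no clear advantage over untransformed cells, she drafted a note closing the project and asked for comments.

The conclusion is premature, because the transcript was never counted in salted cells. However precise digital PCR may be, it describes only the flask that was sampled. Stress can reduce output from 35S or destabilise the RNA, so a helpful gene may have been barely expressed during the growth test.

Return to the full collection. Split every line and the untransformed control into salted and unsalted medium, with at least three independent cultures of each. Keep the original dose and culture age, and sample within the four days.

For each sample, divide transgene copies by the geometric mean of copies from references that salt leaves unchanged. Repeat the growth test with the lines whose ratio is highest in salt. Alongside growth, give the salted ratio divided by the unsalted ratio, which shows how much expression remains, and compare any fall with flask-to-flask variation.

An isolated fall points to that line's insertion, while a general fall points to the construct and leaves the gene's value undecided. Such losses are sparsely documented and may not occur here. If expression holds, her negative finding becomes more convincing.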